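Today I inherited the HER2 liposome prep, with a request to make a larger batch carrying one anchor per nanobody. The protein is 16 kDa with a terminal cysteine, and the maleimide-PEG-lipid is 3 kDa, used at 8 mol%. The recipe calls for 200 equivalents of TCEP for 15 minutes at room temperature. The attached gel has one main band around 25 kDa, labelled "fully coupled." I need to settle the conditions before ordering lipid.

I should shorten reduction to 5 minutes, desalt straight away, and drop to 4 mol% maleimide-lipid, making up the difference with methoxy-PEG-lipid. Fifteen minutes on ice is my alternative.

"Fully coupled" only tells me the free protein is gone. My estimate is (25 − 16) / 3 = 3 anchors, suggesting TCEP also reached the buried disulfide. I can't prove that from a gel, so I'll run both recipes beside free nanobody, quenched but undialysed. If the heavy band gives way to 19 kDa and free protein stays scarce, I'll scale up.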